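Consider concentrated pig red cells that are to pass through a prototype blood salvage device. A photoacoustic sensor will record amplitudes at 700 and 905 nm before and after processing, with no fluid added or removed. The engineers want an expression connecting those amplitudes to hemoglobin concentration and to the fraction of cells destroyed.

The standard treatment equates unmixed amplitude with hemoglobin, assuming without checking that cell rupture leaves the proportionality intact.

After fluence and gain normalization, A = k(εoxy × Coxy + εdeoxy × Cdeoxy) at each wavelength, where ε denotes tabulated absorption coefficients and k is fixed by calibration. Solving both equations gives T = Coxy + Cdeoxy.

If lysate contributes a relative signal r per volume, replacing a fraction f gives T/T0 ≈ 1 − f + rf, where T0 is the unlysed value. Thus f ≈ (1 − T/T0)/(1 − r).

For concentrated human cells in vitro with up to 30% spun lysate, r is effectively near zero, so f ≈ 1 − T/T0. That may reflect hemoglobin lost in spinning, and any positive r would make this shortcut underestimate lysis.

So test the pig cells. Mix microscopy-confirmed, unspun freeze-thaw lysate 30:70 with intact suspension, verifying equal hemoglobin by a fully lysing assay. Compare with unlysed controls in three preparations under matched conditions. A 30:70 saline dilution must clearly reduce amplitude.

If lysate does too, abandon T as hemoglobin and try an unspun calibration, validated against free hemoglobin. If r is near one, keep T up to 30% lysis and measure destruction from the supernatant.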